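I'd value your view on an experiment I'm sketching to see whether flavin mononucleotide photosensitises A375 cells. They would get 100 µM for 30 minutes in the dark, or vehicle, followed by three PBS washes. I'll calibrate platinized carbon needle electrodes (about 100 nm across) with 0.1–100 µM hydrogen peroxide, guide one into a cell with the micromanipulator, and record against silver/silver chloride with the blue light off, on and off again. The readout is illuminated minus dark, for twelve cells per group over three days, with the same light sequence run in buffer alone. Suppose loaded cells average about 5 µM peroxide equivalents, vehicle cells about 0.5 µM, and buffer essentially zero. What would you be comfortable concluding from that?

Let's draw the chain first. Blue light excites flavin to a state that can take electrons from nearby molecules, and the reduced flavin passes them to oxygen, making superoxide and peroxide. Platinized carbon detects peroxide well. With 100 µM loading, even modest retention could support a few micromolar of signal, since each flavin can cycle repeatedly.

Now we puncture the cell, and injury could itself raise ROS. A 100 nm tip makes a small wound, though, and both groups receive it. A steady injury signal disappears when we subtract the dark level, while drift would show up in the off, on, off trace. To explain our result, injury would have to follow the lamp and be about ten times larger in loaded cells, which is implausible.

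Could light act on the electrode or on native pigments? The buffer result excludes an appreciable response from the electrode alone, and the vehicle cells put the whole background at about 0.5 µM. That is only a tenth of our loaded signal.

We should also ask what the electrode is oxidising, since other species, including photoreduced flavin, could contribute current. In aerated cells, free reduced flavin is rapidly reoxidised by oxygen, itself yielding peroxide. Some direct contribution could affect the exact number, but it is unlikely to create the appearance of photosensitisation where there is none. Reporting peroxide equivalents is appropriately cautious.

So we can comfortably conclude that flavin mononucleotide pretreatment photosensitises A375 cells, raising their light-dependent intracellular ROS signal by about 4.5 µM peroxide equivalents, to roughly ten times the vehicle response under this illumination. That figure is a local balance of production and removal at the tip. It doesn't measure total ROS or singlet oxygen yield, and a claim about killing would need a survival assay.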